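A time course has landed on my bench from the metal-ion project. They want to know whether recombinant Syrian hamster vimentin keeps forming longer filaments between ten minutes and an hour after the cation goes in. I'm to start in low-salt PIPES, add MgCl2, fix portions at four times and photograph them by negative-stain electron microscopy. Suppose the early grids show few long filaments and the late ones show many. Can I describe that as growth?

When do grids give the wrong impression of this protein? That happens with zinc, which leaves scarce, irregular material in the electron microscope even though the vimentin associates in solution and forms thick fibres on glass. My cation is magnesium. It induces regular filaments, and negative staining shows those well, so a shift from short to long filaments would mean growth. I'll fix the four portions, stain them in the usual way and plot filament length against time.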